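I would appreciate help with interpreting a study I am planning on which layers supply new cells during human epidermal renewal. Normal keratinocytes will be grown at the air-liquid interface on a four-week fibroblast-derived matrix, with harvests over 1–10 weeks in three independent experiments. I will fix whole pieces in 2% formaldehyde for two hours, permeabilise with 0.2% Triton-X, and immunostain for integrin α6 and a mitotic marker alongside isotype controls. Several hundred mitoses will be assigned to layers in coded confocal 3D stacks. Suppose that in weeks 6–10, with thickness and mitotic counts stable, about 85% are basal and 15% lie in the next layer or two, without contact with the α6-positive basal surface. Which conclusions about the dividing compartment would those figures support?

I start by imagining a keratinocyte in this culture. In the first weeks it has been trypsinised, seeded and lifted to the air, so it behaves much as it would in a wound, where division above the basal layer increases. Could that explain the 15%? By weeks 6–10, its surroundings are quite different. It sits under a cornified barrier, on or near a matured basement membrane, in tissue whose thickness and mitotic counts have stopped changing. Feeding still supplies growth factors, so some activation may persist and shift the percentage. But to create the whole population, that activation would have to induce something otherwise absent, and normal human epidermis also has cycling cells just above the basal layer. I therefore doubt that these divisions are merely a wound response.

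Next I follow the cell through harvest. It experiences a brief transfer and cooling, then formaldehyde arrives within minutes in tissue this thin. It might finish a mitosis already under way, but leaving its layer takes hours, so it is fixed where it was dividing. If it were really a basal cell that had rounded upwards on a thin stalk, I could misassign it. However, α6 staining in 3D should reveal most such attachments, and missed stalks would have to explain dozens of mitoses, including those two layers up.

I would conclude that, in this steady-state human epidermal model, the dividing compartment is mainly basal but includes a real minority in the first one or two suprabasal layers, at roughly one mitosis in seven. Leaving the basement membrane therefore does not always end division immediately. If mitosis lasts similarly long in each layer, those shares also approximate new cell production. The figures do not show that the suprabasal cells self-renew, since they may be basal progeny completing a last division, and the exact proportion in native skin would need measuring in biopsies.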